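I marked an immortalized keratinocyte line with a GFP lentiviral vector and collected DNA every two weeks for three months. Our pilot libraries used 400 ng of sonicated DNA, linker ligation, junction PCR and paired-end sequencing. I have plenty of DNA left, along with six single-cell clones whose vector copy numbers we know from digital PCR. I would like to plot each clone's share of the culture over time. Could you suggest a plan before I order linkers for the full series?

The usual pipeline keeps BLAT hits with at least 95% whole-read identity and counts shear lengths, and both choices can hide a takeover. Reads from one integration share a flank, so a local difference from the reference can fail nearly all of them together. Even your largest clone could vanish, inflating the rest. Large clones also exhaust the available lengths, and statistical correction can still leave them well short.

Here is what I would do.

1. Order linkers with a unique molecular identifier (UMI), such as two random six-base blocks around a fixed anchor. Reject anchor mismatches and save the UMI before trimming.
2. Align pairs with BWA-MEM, with no whole-read identity cutoff.
3. Require an exact match at the first three genomic bases after the vector and, conservatively, 60 aligned bases. Keep reads overlapping repeats only at high mapping quality, setting that threshold from controls.
4. List ambiguous hits separately, since clustering them can create abundant false sites.
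5. Merge positions within about seven bases, and confirm that site counts have leveled off at that window.
6. Divide each site's distinct UMIs by the sum over all sites. Compute read and fragment fractions too. A leading site with a much lower fragment fraction suggests saturation. If your pilot lacks UMIs, check its large clones with reads, allowing for PCR bias.
7. Sequence your six clones. One with k copies should give k major sites near 1/k each. Dilute a single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%.
8. Choose settings by mean squared error, inspect every clone for dropout, and freeze the settings across timepoints.

If you must use BLAT, compare 95%, 80% and no cutoff, relaxing its internal threshold too, and inspect sites that jump. No setting is always best.

The evidence comes from one cell line, and reference divergence is a suspected cause, so let your controls decide. Most clones tolerate strict identity, and fragments work well at about 1–10% abundance.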